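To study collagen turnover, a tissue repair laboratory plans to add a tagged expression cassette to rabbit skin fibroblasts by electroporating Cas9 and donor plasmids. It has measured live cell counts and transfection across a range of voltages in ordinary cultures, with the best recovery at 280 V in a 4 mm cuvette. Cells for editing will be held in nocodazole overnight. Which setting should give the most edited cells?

Consider how the optimum arises. Raising the field E = V/d increases DNA entry, T(E), while reducing survival, S(E). Useful recovery is proportional to S × T, and 280 V marks its peak for untreated cells.

Overnight nocodazole moves the survival curve toward weaker fields. The old optimum can therefore lie where most cells die. For mouse fibroblasts, a suitable correction after 15 hours of arrest is from 750 to 625 V/cm, a factor of five sixths. Applied here, that suggests about 235 V.

To locate the new peak, pulse arrested cells at 210, 240 and 280 V. Estimate S as next-day live cells divided by those in an equally seeded, arrested, unpulsed well. Measure T, and maximize the product.

Edited yield also multiplies in the knock-in fraction, which arrest raises only slightly. Supplying 70 µg/ml nocodazole solely in the cuvette avoids the arrest, permits starting at 280 V, and might multiply apparent knock-in by about four. This rests on one mouse reporter system, with inconsistent results elsewhere, so verify it in rabbit cells using matched DMSO and junction sequencing.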